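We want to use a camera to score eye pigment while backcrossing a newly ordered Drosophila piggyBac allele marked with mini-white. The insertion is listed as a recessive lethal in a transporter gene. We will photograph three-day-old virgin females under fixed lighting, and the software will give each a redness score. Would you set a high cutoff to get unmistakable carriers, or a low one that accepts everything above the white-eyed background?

Use the low cutoff to find carriers, but don't pool them. A camera measures pigment precisely without telling you where the transgene sits. In one P-element stock, a second mini-white insertion separates during backcrossing and gives darker eyes than the intended allele. Your piggyBac stock may be clean, but if it has such a passenger, a high cutoff could remove your allele.

Plot the scores each generation and give every distinct cluster its own line. Backcross females to white-eyed males for six or more generations. Then test individual flies with three PCRs: one from the piggyBac end into the transporter gene, one within the transposon, and one for an ordinary genomic locus. Run the original stock and recipient strain too.

A fly positive only for the last two carries an insertion elsewhere. Its line can be homozygous lethal as well, so survival counts cannot replace this test. If a cluster is only partly junction-positive, first try rebuilding it from single positive founders. Pigment depends on insertion site, so keep whichever cluster has the junction, regardless of its score.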